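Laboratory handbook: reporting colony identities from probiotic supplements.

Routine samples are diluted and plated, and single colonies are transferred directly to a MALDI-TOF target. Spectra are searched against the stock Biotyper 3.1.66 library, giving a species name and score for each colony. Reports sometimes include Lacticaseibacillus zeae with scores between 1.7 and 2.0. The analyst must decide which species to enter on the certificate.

Such results usually arise when an L. rhamnosus colony matches a relative's spectrum better than its own species' references.

1. Suspect L. rhamnosus first. Although L. casei is more closely related to L. zeae and sparsely represented, L. rhamnosus can be miscalled even with thirteen library entries.

2. Begin with L. rhamnosus PCR, using primers that exclude L. zeae and L. casei, because cross-reaction would leave the question unanswered.

3. Certify the name only after independent confirmation, since this guidance has limited evidence and may not transfer to other libraries, preparations or sample sources.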